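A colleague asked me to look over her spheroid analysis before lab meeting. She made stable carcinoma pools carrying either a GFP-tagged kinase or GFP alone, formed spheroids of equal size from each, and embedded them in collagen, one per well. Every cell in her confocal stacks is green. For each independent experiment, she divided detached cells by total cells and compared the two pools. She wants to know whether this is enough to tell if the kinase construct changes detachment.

Her analysis is suitable. I checked first whether the spheroids contained both expressing and nonexpressing cells. When they do, as after most transient transfections, a response can appear mainly in the nonexpressing neighbors. Taking those neighbors as the reference can make a construct that promotes escape seem to prevent it, so each class must be compared with its counterpart in separate control spheroids.

Here, all the cells express their construct, including those that have left the spheroid. There is no negative population to score, and the GFP-only reference grew in other wells. Splitting the counts by reporter status would add nothing.

I told her to keep the calculation as it stands. Within each experiment, she should subtract the detached fraction of the GFP-only spheroids from that of the kinase spheroids. This difference remains usable even when no control cells detach. Her slide should show one difference per experiment, with the mean and a confidence interval, because cells from the same spheroid are not independent replicates.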